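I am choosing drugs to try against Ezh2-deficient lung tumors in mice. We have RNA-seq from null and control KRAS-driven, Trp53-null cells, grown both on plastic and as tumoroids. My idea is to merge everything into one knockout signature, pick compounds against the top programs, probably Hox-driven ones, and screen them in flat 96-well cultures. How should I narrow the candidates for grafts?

Build the signature from the tumoroid comparison alone, and screen in 3D. In this cancer model, Hox activation after Ezh2 deletion is a monolayer response, so you could end up targeting a program your tumors never express. Null tumoroids preserve H3K27me3 at Hox and other master-regulator promoters, while lineage genes such as Foxp2 shed it and rise. Other signatures can move in opposite directions between formats and cancel when merged.

First verify the knockout through EZH2 protein and bulk H3K27me3, and check raw Hox counts. Next, sequence sorted tumor cells of both genotypes and map H3K27me3 in tumoroids. Keep genes induced in both tumoroids and tumors at log fold change above 0.5 and FDR below 0.05, with peaks that at least halve. Favor those repressed by restoring active EZH2 but not a catalytically dead version.

Choose compounds from that biology, then test them in tumoroids and grafts. Include a BET inhibitor, since flat cultures can miss the greater sensitivity of null cells. Treatment duration may contribute to that discrepancy, so match exposure times when comparing formats.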